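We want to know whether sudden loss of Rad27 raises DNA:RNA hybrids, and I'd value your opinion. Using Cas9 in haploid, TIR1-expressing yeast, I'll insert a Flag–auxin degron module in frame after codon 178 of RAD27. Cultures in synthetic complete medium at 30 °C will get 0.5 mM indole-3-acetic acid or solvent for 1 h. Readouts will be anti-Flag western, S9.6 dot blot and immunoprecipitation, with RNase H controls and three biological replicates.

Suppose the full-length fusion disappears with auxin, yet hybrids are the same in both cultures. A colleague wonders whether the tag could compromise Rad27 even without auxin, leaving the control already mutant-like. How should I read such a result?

Your colleague's concern turns on where the tag sits. Rad27 is 382 residues long, and codon 178 lies inside its conserved nuclease core, immediately beside Asp179, one of the acidic residues that coordinate the catalytic metals. Inserting a whole degron module there is very likely to wreck the active site and may disrupt folding too. To erase your comparison, the tag would have to remove most of the activity, which is the expected outcome at this position.

Nothing in your readouts would flag this. Haploid cells survive without Rad27 at 30 °C, and an inactive fusion can still appear full length on a western and be degraded with auxin. The RNase H controls establish that the signal comes from hybrids, but say nothing about Rad27 function. Auxin-independent degradation through TIR1 could also lower the baseline protein level, though that is minor beside the insertion itself.

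I would read the result as a comparison between two cultures that both already lack Rad27 activity, so it cannot tell you whether sudden loss raises hybrids. Both may well be elevated. Check the strain without auxin against the untagged parent and a rad27 deletion for hybrid levels, growth at 37 °C and MMS sensitivity. I expect it to resemble the deletion.

Rebuild with the degron at the C terminus, after the last sense codon, using a flexible linker because the PCNA-binding motif is nearby. Confirm that this strain behaves like the parent without auxin, then repeat the one-hour depletion.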